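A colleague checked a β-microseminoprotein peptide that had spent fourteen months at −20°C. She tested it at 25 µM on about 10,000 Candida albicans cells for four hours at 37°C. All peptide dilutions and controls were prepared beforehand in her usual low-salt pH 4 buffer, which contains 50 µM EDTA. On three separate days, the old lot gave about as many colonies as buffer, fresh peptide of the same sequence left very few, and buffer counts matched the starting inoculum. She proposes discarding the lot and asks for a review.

Colony counts show only the activity that a peptide can express in the tube, and bound calcium can hide that activity in β-microseminoprotein peptides. This matters when purified or stored material is tested without a chelator. A usable lot may then look dead even at pH 4, with trace calcium the presumed cause after storage.

Here, however, the peptide was diluted in 50 µM EDTA before it met the cells. That is already a twofold molar excess, and her buffer control contained the same amount. Masking by trace calcium is therefore no reasonable explanation, and her ordinary comparison of peptide with buffer is the right one. The review can proceed as usual.

1. Confirm from her records that replicate tubes had matching volumes, pH and plating dilutions, so that the counts can be compared directly.
2. Check baseline survival. The buffer counts matched the inoculum, so the buffer was not killing the yeast and obscuring a difference.
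3. Check the positive control. Fresh peptide killed at the same dose and incubation time. Because it has the same sequence, it is also the proper basis for the pass mark.
4. For each day, calculate killing as 100 × (1 − peptide colonies / buffer colonies). Counts similar to buffer put the old lot near zero, far below the fresh material.
5. Check that the failure repeats. It did so on separate days, which makes an isolated pipetting or plating error unlikely.
6. Record the lot as inactive, note the buffer composition beside the result, and replace it with the fresh material.

Her decision to discard the lot stands, and no further rescue experiment is needed. The counts do not establish whether the peptide degraded or was lost from solution, but she does not need to know that to retire it.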